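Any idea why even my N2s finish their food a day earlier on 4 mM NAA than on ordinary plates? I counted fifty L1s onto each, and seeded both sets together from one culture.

The NAA plates probably had less food to begin with. At 4 mM, NAA from an ethanol stock can slow E. coli growth, as IAA does, so the same inoculum makes a thinner lawn that also replenishes itself more slowly as the worms graze.

To check, seed a few plates of each kind and leave them without worms. Include solvent-only plates, since the cause could be the ethanol, the free acid or both (a 250 mM stock in 95% ethanol gives 1.52% at 4 mM). On the day you would normally add L1s, wash each lawn into the same volume of M9 and compare OD600. If the NAA reading is lower, concentrate an overnight OP50 culture about tenfold and put 100 to 200 µL on each 6 cm plate, controls included. Let them dry and use them at a fixed age, so the food supply depends little on growth on the agar. Alternatively, the potassium salt K-NAA, dissolved in water, may give better lawns. Recheck your degron phenotypes if you switch, since they can differ between auxins.

If the lawns match, compare the plates themselves. Differences in age, dryness or solvent can change how a lawn spreads and lasts, so pour both sets from one batch of NGM with matched vehicle. Faster worm development is unlikely, but noting when the first eggs appear will settle that.

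Should the difference persist, try 1 mM NAA, which is enough for many degron targets, or feed both sets equal amounts of killed bacteria, accepting somewhat slower development. For assays running into adulthood, move the adults to fresh plates daily, because their progeny are what really clear the lawn.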